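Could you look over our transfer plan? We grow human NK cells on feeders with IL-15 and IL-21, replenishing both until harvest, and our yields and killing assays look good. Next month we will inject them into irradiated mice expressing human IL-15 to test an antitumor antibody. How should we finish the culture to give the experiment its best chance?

Take the cytokines away two to four days before injection. Wash the cells and keep them in RPMI with 10% serum, starting with 48 hours at one million per mL. Otherwise they arrive highly activated, even after a final rinse, and some donors' cells cause severe weight loss within two days. Resting can prevent this and the accompanying IFN-γ release, apparently without sacrificing engraftment or antibody-dependent killing, as the mice supply IL-15. Experience is still limited, so check that CD69 falls and pilot each donor in irradiated mice, weighing daily.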